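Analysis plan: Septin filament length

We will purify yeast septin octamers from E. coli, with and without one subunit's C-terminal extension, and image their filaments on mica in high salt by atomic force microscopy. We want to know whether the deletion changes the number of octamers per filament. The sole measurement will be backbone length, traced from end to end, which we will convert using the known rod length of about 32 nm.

Bound material becomes a concern when a feature is called a domain because a deletion removes it. Under these conditions, one yeast septin complex shows lateral dots, probably bacterial lipid, and assigning those would require testing for lipid and detergent.

Our measurement is backbone length, which is set by octamers joining end to end, whatever lies beside them. We assign no feature to the extension, so extraction would add nothing to this answer. We will trace filaments with both ends visible, divide each length by 32 nm, and compare the two distributions across independent preparations.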